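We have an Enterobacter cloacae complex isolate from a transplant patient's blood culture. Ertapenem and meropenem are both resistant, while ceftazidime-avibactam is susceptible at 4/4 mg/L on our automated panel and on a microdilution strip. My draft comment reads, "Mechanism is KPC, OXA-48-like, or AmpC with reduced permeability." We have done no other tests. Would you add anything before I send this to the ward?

Add "metallo-β-lactamase less likely, not excluded", and run PCR or a lateral flow test for NDM, VIM and IMP urgently, before ceftazidime-avibactam is started. These enzymes require zinc. Both your methods may provide so little that a true producer reads as susceptible.

If you detect one, warn the ward that the MIC is unreliable. Whether such infections respond to the drug is unsettled.

Then establish whether the enzyme works, as a truncated gene can also give a positive PCR. Suspend the isolate in two broth tubes, one containing 5 mM EDTA, and incubate a 10 µg meropenem disk in each for four hours. Transfer the disks to a susceptible E. coli lawn overnight. If the plain tube shows carbapenemase activity and EDTA widens the zone by 5 mm or more, a metalloenzyme is indicated. An accompanying serine carbapenemase can hide this.

With activity confirmed, compare replicate MICs with and without zinc sulfate at several additions from 0.07 to 0.17 mM, including control strains and growth controls. Evidence for this is thin, so keep those MICs off the report. Continued susceptibility would not exclude the enzyme.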